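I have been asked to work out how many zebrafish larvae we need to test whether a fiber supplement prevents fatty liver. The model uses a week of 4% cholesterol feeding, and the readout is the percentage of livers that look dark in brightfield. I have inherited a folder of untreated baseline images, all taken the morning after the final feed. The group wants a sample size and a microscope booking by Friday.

I could put the baseline percentage straight into a power calculation, but those pictures were taken too soon. Even a full day off food leaves perhaps one responder in four looking clear, whereas nearly all should show after two. I would be budgeting around a weakened signal, and a supplement that merely delayed darkening could look protective.

So I need a new baseline at 48 hours. If the last meal is Tuesday at 08:00, I will transfer everyone to food-free water at 10:00 and book the microscope for Thursday at 10:00. Plain-diet siblings get the same fast and must stay clear, or starvation could be contributing.

I will image under anesthesia with light and camera settings locked, record mean liver gray divided by adjacent muscle gray (lower is darker), and stain a few with Oil Red O. Since this timing is only lightly supported, I will also track individuals at 0, 24 and 48 hours in our strain.

Friday's sample size will be provisional until I have that baseline for fasting-associated steatosis.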